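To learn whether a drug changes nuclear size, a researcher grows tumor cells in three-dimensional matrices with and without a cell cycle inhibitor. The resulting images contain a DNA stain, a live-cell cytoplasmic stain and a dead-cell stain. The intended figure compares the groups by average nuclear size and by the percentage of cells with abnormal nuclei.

A cell enters a table of nuclei only if its DNA stain crosses a threshold. When a drug suppresses that signal, the treatment itself decides which cells get measured. The dead-cell stain cannot reliably restore the others, because it requires a leaky membrane.

Call the undetectable share f, and let q be the fragmented share among cells with visible nuclei. The share whose nuclei are undetectable or fragmented is then f + (1 − f)q. Even with fragments grouped perfectly, the DNA channel supplies only q. If f were one half, every visible nucleus could look normal while half the population was affected. Concentrated FDI-6 can push f that high, but other treatments need their own pilot.

Finding f requires a denominator independent of nuclear visibility. Draw objects from the cytoplasmic stain alone, include stained dead cells, and only afterward allocate DNA pieces to them. Divide the cells without detectable nuclei by all cells to obtain f.

Plot f and the fragmented share as outcomes, and label mean nuclear size as applying to the remaining 1 − f.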